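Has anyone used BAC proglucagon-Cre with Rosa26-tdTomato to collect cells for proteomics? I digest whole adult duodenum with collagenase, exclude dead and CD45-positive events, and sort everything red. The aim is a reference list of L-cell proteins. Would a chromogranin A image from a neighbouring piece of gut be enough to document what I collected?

No, because your gate can also capture mesenchyme. This Cre marks hormone-negative villus-core cells that emerge after birth. CD45 exclusion will not remove them, and chromogranin A will not identify them. Stain that neighbouring piece for GLP-1, vimentin and α-smooth muscle actin, then count red cells across many villi in both lamina propria and epithelium. Judge location, shape and hormone together, as some L cells express vimentin. If the cores contain red cells, isolate the epithelium before sorting, or stromal proteins may enter your L-cell list.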